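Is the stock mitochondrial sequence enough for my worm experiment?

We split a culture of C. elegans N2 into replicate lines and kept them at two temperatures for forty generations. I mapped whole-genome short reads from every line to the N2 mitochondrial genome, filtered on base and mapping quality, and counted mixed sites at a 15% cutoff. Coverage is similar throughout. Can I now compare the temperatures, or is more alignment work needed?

You can compare them now. Extra alignment work is needed when samples come from a maternal lineage deeply separated from the reference, because that distance can create false mixed sites that survive quality filters. Those samples should be remapped to a sequence from their own lineage. Your lines all descend from N2, and you mapped to N2. Forty generations will not produce a deep split, so neither treatment is at a disadvantage. Keep your counts and run a rank test between temperatures, treating each line as one replicate.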